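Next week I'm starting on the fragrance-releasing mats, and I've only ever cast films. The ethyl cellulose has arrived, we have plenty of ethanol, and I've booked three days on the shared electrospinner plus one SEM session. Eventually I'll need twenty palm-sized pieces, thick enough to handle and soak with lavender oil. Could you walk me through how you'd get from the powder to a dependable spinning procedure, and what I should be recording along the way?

I'd screen flow first, because ethyl cellulose tends to clog and bead when fed slowly, yet can give porous, bead-free microfibers at 100 to 150 mL/h. Beforehand, stir 10, 15 and 20 wt% in 8:2 ethanol/water by weight overnight, capped. Start with 20% for a 10 mPa·s grade, though your window may differ.

- On day one, spin downward in a fume hood at 15 kV and 20 cm through a blunt 22 gauge needle. Try 1, 10, 30, 60, 100 and 150 mL/h, pump permitting, continuing through unstable middle rates even if the cone retreats into the needle. Check by light microscope, going more concentrated if beads persist. For persistent clogging, try 20% DMAc in the solvent. Ground the collector and always discharge before wiping the tip.
- On day two, spin the best onto nonstick foil until peelable, probably minutes at high flow. These mats are weak, so test handling and the oil immediately, since it can soften or dissolve ethyl cellulose. If so, dose less or blend it in before spinning.
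- On day three, repeat, then compare both runs and an oiled, aired sample by SEM.

Record polymer grade, concentration, settings, temperature, humidity, cone shape, clogs, spinning time and dry mat mass. If fast spinning works, twenty pieces should fit this booking.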